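A label present while something is being made can change how it is made.

Congo red, mixed into agar to stain bacterial polysaccharide, can stunt mutants with weak envelopes. Less growth leaves less to stain, so a pale spot is misread as a defect in polysaccharide synthesis.

Likewise, antibody used to mark a protein leaving endothelial cells traps it on the way out. Together with an actin drug, this promotes fusion between secretory granules, probably by delaying membrane retrieval, and the drug alone is blamed.

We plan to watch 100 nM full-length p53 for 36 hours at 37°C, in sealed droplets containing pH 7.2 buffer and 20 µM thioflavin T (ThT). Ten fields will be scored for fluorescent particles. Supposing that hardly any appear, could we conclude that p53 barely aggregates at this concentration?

The detector is there throughout assembly. Wherever that is so, a weak signal may mean that it has obstructed the process.

| Label | Process exposed | Tempting conclusion |
|---|---|---|
| Congo red | Colony growth | Little polysaccharide is made |
| Antibody | Cargo release | The drug alone causes fusion |
| ThT | p53 assembly | The protein barely aggregates |

The last conclusion would be unsafe too. ThT suppresses dilute p53 aggregation at only 10 µM, probably by binding assembling species, whereas 1 µM reveals individual aggregates without significantly affecting them.

Before interpreting scarcity, grow reactions in 0, 0.5, 1, 5 and 10 µM dye, and adjust all to one concentration for the endpoint count. Run the time course at the smallest dose that gives live detection and reproduces the dye-free result.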